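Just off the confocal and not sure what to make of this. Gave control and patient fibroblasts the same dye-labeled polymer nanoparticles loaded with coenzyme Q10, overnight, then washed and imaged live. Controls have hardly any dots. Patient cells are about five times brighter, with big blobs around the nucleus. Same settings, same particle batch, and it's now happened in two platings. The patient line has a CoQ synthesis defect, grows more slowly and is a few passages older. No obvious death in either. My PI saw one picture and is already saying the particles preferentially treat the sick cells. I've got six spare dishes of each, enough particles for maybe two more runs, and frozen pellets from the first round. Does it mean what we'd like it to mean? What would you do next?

Probably not. The difference sounds real, but my best bet is that the particles are piling up in enlarged, sluggish lysosomes, which are common in cells with mitochondrial defects or approaching senescence. Slower division also dilutes the dye less. Greater uptake is possible, but even that wouldn't show that CoQ reaches mitochondria, since you're only following the dye.

First image untreated patient cells at the same settings, because autofluorescent lipofuscin can look just like this and checking costs no particles. Then add about 50 nM LysoTracker to that dish and an untreated control to see whether the big compartments were already there.

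Spend one run on a two hour pulse, wash, and image immediately and 24 hours later, with LysoTracker in a separate channel. Similar early signal with slower loss suggests retention, while an early difference suggests uptake. Quantify per cell area, since older fibroblasts are larger. Expand a spare dish of each now, and match passages when you can.

Save the last run for rescue, comparing untreated cells, loaded particles, free CoQ10 and, if available, empty particles. Measure respiration after about a week, since recovery can be slow. The pellets are useful for a LAMP1 blot or CoQ10 measurement, though total CoQ10 includes anything trapped in lysosomes.

For now, tell your PI that patient cells are reproducibly brighter and benefit is still untested.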